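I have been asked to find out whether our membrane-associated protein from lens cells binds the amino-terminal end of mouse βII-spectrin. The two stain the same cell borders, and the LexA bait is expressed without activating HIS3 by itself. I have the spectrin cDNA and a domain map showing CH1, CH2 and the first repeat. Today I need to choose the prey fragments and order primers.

A two-hybrid signal depends on whether the site is exposed, and a complete domain can carry its own inhibitor. In β-spectrin, the first helix of CH2 can suppress binding even after CH1 is gone. If I follow the domain map, every CH2 prey will inherit that helix.

I will therefore start one prey inside CH2, using residues 185–411, and pair it with 169–411, which restores the helix. I will confirm expression and compare them across 0–200 mM 3-aminotriazole. Losing those sixteen residues could turn marginal growth into a strong signal.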